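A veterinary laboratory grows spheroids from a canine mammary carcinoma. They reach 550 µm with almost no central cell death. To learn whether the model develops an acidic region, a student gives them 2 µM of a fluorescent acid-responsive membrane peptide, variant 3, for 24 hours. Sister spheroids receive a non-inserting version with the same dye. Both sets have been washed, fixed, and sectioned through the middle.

**1. Should the student expect staining to fade toward the middle?**

Not if the interior is acidic. Judging by penetration alone overlooks retention. This probe, pH-low insertion peptide (pHLIP), probably remains in membranes once inserted, so a slow supply builds a strong signal over a day. She should anticipate a moderate edge, a dip about 50-100 µm in, and a far brighter center.

**2. Which fluorescence counts as evidence of acidity?**

She should subtract background, average each peptide's signal in 20 µm depth bands, and overlay the curves. Similar labeling by both in the outer 50 µm suggests adsorption. The acidic compartment begins past the dip, where pHLIP rises without the control. Brightness alone supplies no numerical pH.

**3. Can she assume that dog cells behave this way?**

No, because the pattern was established in just one colorectal line. She needs to find the zone boundaries in her own curves and confirm that the control leaves the center unlabeled. Should pHLIP also be faint there, varying labeling time and spheroid diameter helps separate inadequate delivery from weak acidification.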